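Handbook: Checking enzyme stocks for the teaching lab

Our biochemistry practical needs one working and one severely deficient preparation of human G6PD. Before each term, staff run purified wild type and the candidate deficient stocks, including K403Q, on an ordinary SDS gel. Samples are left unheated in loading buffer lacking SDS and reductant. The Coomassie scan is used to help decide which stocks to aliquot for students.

1. Measure the slowest dimer band on its own, and treat an excess as evidence of deficiency. Impaired structural NADP+ binding leaves a distorted dimer that survives the run. Good enzyme mostly comes apart, so approving stocks for strong dimer would favor the wrong tube.
2. Give the other two bands near 116 kDa and the monomer their own boxes. Remove background and divide each of the four readings by their total, which corrects for loading.
3. Establish a wild-type baseline over three or more independent runs. The usual figure of around 70% monomer applies to Western blots, and Coomassie may differ.
4. Keep incubations matched, since buffer and ligands alter assembly. Use 850 nM protein in 50 mM Tris (pH 7.4) and 150 mM NaCl for 30 minutes at 23 °C.
5. Select a deficient candidate with extra slow dimer and less monomer. Run a fully denatured aliquot too, because a shift caused by shape should vanish.
6. Assay both stocks before dispensing. Other groups have had mixed success with this gel, and a normal lane cannot guarantee activity.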